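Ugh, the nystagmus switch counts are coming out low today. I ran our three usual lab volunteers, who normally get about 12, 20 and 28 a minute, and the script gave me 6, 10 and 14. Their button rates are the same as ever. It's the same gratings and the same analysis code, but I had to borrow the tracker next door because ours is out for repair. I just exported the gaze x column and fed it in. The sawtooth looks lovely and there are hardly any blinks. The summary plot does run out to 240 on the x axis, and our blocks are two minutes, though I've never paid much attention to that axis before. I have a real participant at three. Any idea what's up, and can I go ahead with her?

The borrowed tracker is almost certainly sampling at twice the rate your script assumes, probably 1000 Hz instead of 500. With only gaze x to go on, the script works out time by counting samples, so your 120 seconds became 240 and every rate was halved. Doubling them gives exactly your usual 12, 20 and 28. Yes, go ahead at three.

Before she arrives, take ten minutes to do this:

1. Confirm the sampling rate in the tracker settings or the original file's header. You can also count rows, since a two-minute block has about 120,000 at 1000 Hz and 60,000 at 500 Hz. If the rate turns out to match your own tracker's, look for repeated timestamps, in case the export wrote two rows per sample, and keep just one eye's data.

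2. Set the borrowed tracker to your usual rate if you can, so that her data match everyone else's and the script runs unchanged. Check that its filter setting matches yours too.

3. Rerun today's volunteer files with the correct rate in a copy of the script, or downsample them to your usual rate. This is better than just doubling the answers, because the wrong rate also halves the calculated velocities and shortens your smoothing and minimum-duration windows. If you keep the higher rate, double any windows specified in samples.

4. Record one two-minute block on a volunteer with the settings you'll use for her. The plot should end at 120, and the switch rate should be close to their button rate.

If you run out of time, record her anyway, keep the full raw file, and note the tracker and its settings. A clean sawtooth means you're capturing what you need, and the timing can be corrected afterwards.

When you have a moment, export the timestamps too and have the script read the rate from them, so this doesn't happen in reverse when your own tracker comes back.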